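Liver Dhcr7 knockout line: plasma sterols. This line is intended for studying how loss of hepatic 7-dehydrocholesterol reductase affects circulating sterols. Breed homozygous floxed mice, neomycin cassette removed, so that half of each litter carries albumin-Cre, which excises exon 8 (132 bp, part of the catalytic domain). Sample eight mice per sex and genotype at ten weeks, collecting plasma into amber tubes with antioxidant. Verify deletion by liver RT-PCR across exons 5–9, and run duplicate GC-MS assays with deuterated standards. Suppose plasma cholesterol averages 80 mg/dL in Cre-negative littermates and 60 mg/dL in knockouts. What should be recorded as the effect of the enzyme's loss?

I notice that 132 bp is exactly 44 codons, so joining exon 7 to exon 9 preserves the frame, and the transcript should escape nonsense-mediated decay. Could the shortened enzyme still work? It would need appreciable activity to mask the phenotype. DHCR7 is a multipass membrane enzyme that even single substitutions can cripple, so removing 44 residues from its catalytic domain should leave essentially none. I would expect a shorter RT-PCR product, perhaps with a little full-length message from non-hepatocytes, and neither would imply failed deletion. Albumin-Cre should have recombined nearly all hepatocytes by ten weeks.

I also wonder whether accumulating 7-dehydrocholesterol could be counted as cholesterol or lost to oxidation. GC-MS distinguishes the two, while amber tubes and antioxidant protect the precursor, so neither error should approach 20 mg/dL.

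I would therefore record that hepatocyte DHCR7 loss lowers plasma cholesterol by 20 mg/dL, or 25%, relative to floxed Cre-negative littermates at ten weeks. I would report 7-dehydrocholesterol alongside it, expecting a rise. The remaining 60 mg/dL is compatible with a complete hepatocyte knockout, because other tissues and any dietary cholesterol still supply the circulation.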